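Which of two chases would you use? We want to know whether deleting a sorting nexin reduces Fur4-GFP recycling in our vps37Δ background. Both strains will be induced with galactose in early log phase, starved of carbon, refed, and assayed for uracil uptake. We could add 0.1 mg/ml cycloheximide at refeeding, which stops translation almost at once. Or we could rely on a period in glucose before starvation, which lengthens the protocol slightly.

The options differ in reach as well as speed. One halts production of every protein, while the other turns off your construct with the sugar you'll be refeeding anyway. Broad inhibition can disturb the process under study, and if it abolishes that process in the reference strain, a mutation has nothing left to reduce.

That is what you would face. Cycloheximide keeps internalized Fur4 from detectably regaining the surface in vps37Δ, though nobody knows how. Your reference curve would be flat, the double mutant could look no worse, and you might dismiss a nexin that really matters.

Take the glucose route, and compare the strains without the inhibitor. After 90 minutes of induction, give 20 minutes of glucose and measure starting uptake. Starve for about an hour, checking that both strains lose their surface fluorescence. Add glucose back and sample at 3, 10, 30 and 60 minutes, expressing each strain's uptake as a percentage of its own starting value. The vps37Δ parent should recover within the hour, and weaker recovery in the double mutant, backed by images, would point to reduced recycling.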